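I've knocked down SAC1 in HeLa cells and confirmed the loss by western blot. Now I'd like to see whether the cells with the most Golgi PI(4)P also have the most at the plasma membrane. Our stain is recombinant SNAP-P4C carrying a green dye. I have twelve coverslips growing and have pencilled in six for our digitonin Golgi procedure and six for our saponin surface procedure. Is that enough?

Recombinant P4C labels Golgi, plasma membrane and endosomes within a single saponin-treated cell. The two-detergent custom belongs to antibodies, and following it would prevent the correlation you want.

Process all twelve alike. Fix with 37°C 4% paraformaldehyde plus 0.2% glutaraldehyde, and quench. Apply 500 nM probe with 0.5% saponin and 5% BSA for 45–60 minutes on ice, wash cold, and post-fix in 2% paraformaldehyde. Then plot Golgi against surface intensity, cell by cell. The supporting evidence is mainly qualitative, so verify both locations with markers.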